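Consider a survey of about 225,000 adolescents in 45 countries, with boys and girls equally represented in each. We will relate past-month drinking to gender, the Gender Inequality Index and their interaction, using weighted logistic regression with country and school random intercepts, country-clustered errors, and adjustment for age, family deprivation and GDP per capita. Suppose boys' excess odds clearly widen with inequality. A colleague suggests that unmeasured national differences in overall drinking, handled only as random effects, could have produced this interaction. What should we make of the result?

Your colleague is right that random intercepts are assumed to be independent of the predictors, and national drinking culture could well correlate with inequality. That could bias the main effect of the index. Your interaction, though, rests on comparing boys with girls within each country, and anything that shifts both sexes' log odds equally cancels from that comparison. With equal representation and roughly 5,000 adolescents per country, each national baseline is estimated closely, so the random intercepts behave almost like fixed effects. Any leakage into the interaction should be far too small to create a clear trend.

A national factor that affects boys and girls differently would not cancel. Religion or wealth might do this, and adjusting for GDP alone does not adjust for its interaction with gender. That could matter to a causal explanation, but the widening gap would still be real. Similarly, gaps will vary between countries for reasons beyond the index, making 45 the relevant sample size. Your country-clustered errors already allow reasonably for that.

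You should take the result as good evidence that boys' odds of drinking exceed girls' by more in more unequal countries. Differences in overall drinking are an unlikely explanation. Refitting with country fixed effects, keeping gender and its interaction with the index, should give nearly the same coefficient and answer your colleague directly. Report it as an association, and add a gender by GDP term before attributing it specifically to inequality.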